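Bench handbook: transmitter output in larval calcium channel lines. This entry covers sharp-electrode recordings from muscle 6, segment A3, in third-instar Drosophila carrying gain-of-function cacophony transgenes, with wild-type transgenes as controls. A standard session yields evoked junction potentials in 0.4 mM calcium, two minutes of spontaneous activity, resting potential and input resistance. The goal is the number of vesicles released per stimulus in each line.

1. Save the mean evoked amplitude, V, but do not divide by the minis yet. Mutant minis can remain oversized after tetrodotoxin or calcium removal eliminates giant events, probably through multivesicular release.
2. Titrate each line to about 80% failures, without tetrodotoxin, so that most successes are single vesicles. Begin near 0.14 mM calcium. Mutants may require 0.1 mM or less.
3. Give about 500 stimuli well above threshold, so that failures reflect release. Accept only responses at the expected latency.
4. Read q from the center of the first histogram peak above the failures, because averaging successes includes multiples.
5. Compute m = V/[q(1 − V/D)], with D equal to reversal minus resting potential, to correct approximately for nonlinear summation. Resting potential and input resistance must be similar in both salines.
6. Drop calcium further and check that the peak is stationary, as a single-vesicle peak should be.
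7. Repeat for every line and compare q with control minis. Evidence for multivesicular minis is indirect, and a normal first peak is established for only one mutant.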